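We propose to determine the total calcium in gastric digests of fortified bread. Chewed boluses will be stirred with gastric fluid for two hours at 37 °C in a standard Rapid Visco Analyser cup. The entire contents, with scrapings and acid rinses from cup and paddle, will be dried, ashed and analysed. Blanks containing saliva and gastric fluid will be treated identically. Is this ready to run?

Calcium from saliva and reagents is the natural worry, but the blanks allow that contribution to be estimated.

I also paused over stirring a cohesive lump in a smooth vessel. A chewed bolus can follow the paddle around without mixing, probably because it meets no fixed edge. That delays breakdown and makes viscosity readings unrepresentative, which is why such measurements call for wall baffles.

It may well happen here. To affect the result, however, it would have to change how much calcium reaches the analysis, and everything in the cup is going into the furnace, including whatever clings to the paddle. Calcium inside a surviving lump counts just as dissolved calcium does. No conclusion rests on torque, release rate or a subsample of the digest. Go ahead with the ordinary cup as proposed.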